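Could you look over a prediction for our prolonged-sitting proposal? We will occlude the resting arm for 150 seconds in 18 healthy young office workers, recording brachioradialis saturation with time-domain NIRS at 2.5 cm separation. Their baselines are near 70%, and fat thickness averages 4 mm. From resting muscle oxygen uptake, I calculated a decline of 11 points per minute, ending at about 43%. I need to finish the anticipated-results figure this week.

Redraw it at about 4 points per minute, which suits your instrument, geometry and muscle. With a constant slope, the endpoint becomes 70 − 4 × 2.5 = 60%.

Your 11 resembles what a clinical continuous-wave oximeter can display. Oxygen uptake alone cannot predict the reading, which also reflects the sampling volume and processing, and time-domain depth sensitivity is no reason to expect a faster decline.

Label the curve provisional, as reference data are sparse. Then record several volunteers, verify that their finger pulses vanish, and substitute their fitted first-minute slope.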